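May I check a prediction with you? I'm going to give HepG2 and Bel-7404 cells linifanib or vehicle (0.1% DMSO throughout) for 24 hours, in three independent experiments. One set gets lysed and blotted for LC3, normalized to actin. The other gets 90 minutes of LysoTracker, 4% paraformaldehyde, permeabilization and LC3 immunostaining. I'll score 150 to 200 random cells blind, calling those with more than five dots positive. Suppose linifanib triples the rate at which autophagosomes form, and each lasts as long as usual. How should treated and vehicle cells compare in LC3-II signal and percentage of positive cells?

The number of autophagosomes present is their formation rate multiplied by their lifetime, so your supposition gives about three times as many, and 24 hours is ample to reach that level.

If you ended up with a wrong answer despite good actin and vehicle controls, I would look first at degradation, since blocked lysosomal clearance also raises LC3-II and dots. But that works by lengthening their lifetime, which you have stipulated is unchanged. It doesn't threaten this prediction, although inferring faster formation from real data would need a comparison with and without bafilomycin.

The other step those controls can't see is the LysoTracker incubation, because prolonged loading with a weak base can raise lysosomal pH. To erase the difference, it would have to push most vehicle cells above five dots within 90 minutes. That is unlikely at usual nanomolar concentrations, and your blotted cells never receive the dye.

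You should therefore see more LC3-II relative to actin and a higher percentage of positive cells with linifanib in both lines. LC3-II should rise roughly threefold on a linear blot, or somewhat less if part of the basal signal comes from other membranes. The percentage needn't triple, because it depends on where cells start relative to your cutoff. As a rough Poisson illustration, moving from a mean of two dots to six takes positives from about 2% to 55%, whereas a high baseline would compress the increase.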